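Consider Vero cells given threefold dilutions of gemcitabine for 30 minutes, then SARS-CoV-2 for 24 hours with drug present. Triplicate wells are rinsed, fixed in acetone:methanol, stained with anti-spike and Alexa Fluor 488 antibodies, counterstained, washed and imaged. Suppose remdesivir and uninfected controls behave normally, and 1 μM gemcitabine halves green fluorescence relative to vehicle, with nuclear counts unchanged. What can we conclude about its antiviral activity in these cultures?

Green fluorescence reports how much spike protein has accumulated, and the controls show that the stain is specific to infection and responds to a known inhibitor. Gemcitabine blocks DNA synthesis, so it is natural to ask whether the treated wells are dimmer simply because they hold fewer cells. For that to explain the result, about half the cells would have to be missing, and the unchanged nuclear counts rule this out. Nor is the drug likely to interfere with detection, since it neither absorbs nor emits at these wavelengths and is rinsed away before staining.

The same number of cells therefore contains about half as much viral antigen. Because the drug was present from before infection until fixation, the effect could arise at any stage, through either a viral or a host target.

Gemcitabine has antiviral activity against SARS-CoV-2 in these Vero cultures, with a half-maximal concentration of roughly 1 μM by spike staining at 24 hours and no detectable cell loss at that dose.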